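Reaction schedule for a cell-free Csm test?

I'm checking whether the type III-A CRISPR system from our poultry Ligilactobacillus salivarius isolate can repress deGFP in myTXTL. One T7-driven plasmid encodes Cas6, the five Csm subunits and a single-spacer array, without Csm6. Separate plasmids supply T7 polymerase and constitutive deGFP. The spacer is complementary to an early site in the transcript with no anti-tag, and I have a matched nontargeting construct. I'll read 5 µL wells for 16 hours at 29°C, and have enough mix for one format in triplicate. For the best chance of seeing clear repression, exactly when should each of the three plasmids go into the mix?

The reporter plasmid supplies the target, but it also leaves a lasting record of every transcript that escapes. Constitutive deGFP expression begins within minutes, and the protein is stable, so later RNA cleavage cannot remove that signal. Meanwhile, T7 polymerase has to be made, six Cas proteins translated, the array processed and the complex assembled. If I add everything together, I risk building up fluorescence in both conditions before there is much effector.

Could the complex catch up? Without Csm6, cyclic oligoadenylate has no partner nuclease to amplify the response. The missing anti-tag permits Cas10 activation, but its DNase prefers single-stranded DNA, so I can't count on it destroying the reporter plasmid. None of this establishes that Csm3 cleavage is too slow to make a visible difference, or that delaying the reporter would improve it. What else would a delay change? The reporter would enter an extract that had already spent hours on T7-driven expression, and I would be trusting the complex to perform just as well there. I have no rates or lifetimes with which to judge that.

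Left to mechanism, I would probably still favour a head start, so the correction has to come from what has been observed experimentally. Closely related Csm systems tend to catch up well enough when all the DNA goes in together, yet can lose detectable repression when expressed beforehand. No explanation has been established, and the basis is small enough that I regard this as a starting default. Only trying a working guide under both timings would confirm it for this isolate.

I would add all three plasmids at time zero, for targeting and nontargeting reactions alike, and start the 16-hour read at once. Pre-expression risks hiding real activity. I would not call the system inactive on one negative run.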